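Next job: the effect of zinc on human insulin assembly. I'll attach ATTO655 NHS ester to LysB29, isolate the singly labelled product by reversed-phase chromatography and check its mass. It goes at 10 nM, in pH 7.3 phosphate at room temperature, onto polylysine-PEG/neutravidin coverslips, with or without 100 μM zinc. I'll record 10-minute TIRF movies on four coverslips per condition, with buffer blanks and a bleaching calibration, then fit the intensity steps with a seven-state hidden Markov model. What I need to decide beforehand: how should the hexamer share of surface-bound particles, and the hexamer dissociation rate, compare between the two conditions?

I start with the chemistry: two zinc ions coordinate six HisB10 residues, which should favour hexamers and slow their breakup. Could the dye override that? B29 borders the dimer interface, so ATTO655 may shift absolute rates, but B29-acylated insulins still form zinc hexamers. With the same label in both conditions, a reversal seems unlikely.

Concentration worries me more. With a dimer dissociation constant of roughly 10 μM, only about 0.1% of particles in a zinc-free 10 nM solution are dimers, and hexamers are negligible. Even zinc hexamers fall apart at such dilution. Any I see must largely depend on surface retention and enrichment, so their abundance won't describe the solution.

Phosphate also limits free zinc, since 100 μM exceeds zinc phosphate solubility at this pH. Roughly micromolar zinc could remain, still exceeding insulin, but precipitates could trap label and mimic oligomers. I would check this by repeating in HEPES.

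Among surface-bound particles, I expect zinc to give a higher hexamer share and a lower bleaching-corrected dissociation rate. Hexamers should remain a small minority, possibly too rare without zinc to yield a rate, and I would report the values as apparent ones for labelled insulin on this surface.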